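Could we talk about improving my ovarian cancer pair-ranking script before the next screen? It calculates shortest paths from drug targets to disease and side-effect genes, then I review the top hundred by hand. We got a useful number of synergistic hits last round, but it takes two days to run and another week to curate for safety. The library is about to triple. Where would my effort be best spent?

Put most of your effort into safety curation, since the ranking already finds hits. Turn last round's rejection reasons into rules, and annotate each drug once for dose-limiting toxicities, QT risk and CYP interactions. Flag overlapping liabilities automatically and review only borderline pairs and finalists. Check that the rules retain last round's good hits.

First, though, spend a day on runtime, because tripling the library gives about nine times as many pairs. Run one breadth-first search per unique target (Dijkstra if weighted), cache the distances, and score pairs by lookup. Cache any permutation nulls too, and profile before optimising further.

Keep the disease score, but check the side-effect score against last round's curation, since synergistic pairs without warnings can lie close to both gene sets. If it penalises good pairs, try a random walk with restart followed by gene set enrichment, keeping clinical annotations for cardiotoxicity and neurotoxicity. Reserve about 10% of the screen for diverse, lower-ranked pairs to learn what the ranking misses.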